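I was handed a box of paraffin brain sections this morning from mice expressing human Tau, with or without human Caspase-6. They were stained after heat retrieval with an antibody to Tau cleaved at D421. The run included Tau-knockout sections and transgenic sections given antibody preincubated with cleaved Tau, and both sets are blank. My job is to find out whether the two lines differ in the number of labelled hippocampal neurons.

Before counting, I want to be sure that brown means cleaved Tau. The case that gives me pause is Tau-C6g, the D13 antibody, which can label paraffin mouse brain that contains none of its epitope. With that kind of staining I would turn to a denaturing blot against Caspase-6-digested recombinant Tau, and would still regard a missing band as inconclusive.

That trouble comes from an antibody binding something else in the tissue, and each antibody has to be judged separately. Mine targets D421, leaves knockout brain unstained in this very run, and is blocked by cleaved Tau. Those are the checks I would have asked for, so I can score the slides as usual.

I will have the labels coded, pick matching hippocampal levels and fix one threshold for all images. Then I will count positive neurons per square millimetre, average the sections within each mouse, and compare the lines with the animal as the unit. I will report the result as D421 cleavage, the only site these slides address.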